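Things we call dead are often just diminished, and a sensitive process can run on the remainder. I've been reading about colicin N, which needs a surface sugar to make E. coli lose potassium. Removing the enzyme that attaches the sugar abolishes the response. Removing one that supplies its precursor leaves it almost normal, possibly because a few receptors suffice. Two plausible knockouts thus give opposite verdicts on one molecule.

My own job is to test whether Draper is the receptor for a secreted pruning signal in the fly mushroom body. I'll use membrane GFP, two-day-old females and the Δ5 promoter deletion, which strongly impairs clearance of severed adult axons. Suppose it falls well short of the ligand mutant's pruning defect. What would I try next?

I'd be judging necessity from a lesion that restricts production, and restricted production may still meet demand. Δ5 corresponds to the precursor mutant, with residual Draper in place of the surviving sugar. Its strong injury phenotype proves nothing about how much protein pruning needs. I could wrongly drop Draper, or go hunting for its understudy.

My next step would be a coding null, since that disrupts pruning with complete penetrance where Δ5 leaves most mushroom bodies normal. I'd blot pupal brains from both alleles and wild type, remembering that a C-terminal antibody misses N-terminal fragments. Then I'd score all three alongside the ligand mutant. Only if the verified null were still milder would I build a double mutant, and I'd build it with that null.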